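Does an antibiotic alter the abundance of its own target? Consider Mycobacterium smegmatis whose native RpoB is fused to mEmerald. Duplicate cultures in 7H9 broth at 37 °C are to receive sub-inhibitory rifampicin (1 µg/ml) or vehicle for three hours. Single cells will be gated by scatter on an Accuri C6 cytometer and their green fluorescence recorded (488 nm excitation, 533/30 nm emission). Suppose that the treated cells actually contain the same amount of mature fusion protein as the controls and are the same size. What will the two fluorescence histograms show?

Rifampicin is an orange-red compound with an absorption band near 475 nm, close to the 488 nm laser line. Since only the treated culture contains it, it is reasonable to ask whether the drug could alter the green signal without any change in RpoB.

To add signal, it would have to emit as well as absorb, and rifampicin is practically non-fluorescent under these conditions. To remove signal by shading the cells, it would have to absorb an appreciable share of the light. At 1 µg/ml, its concentration is about 1.2 µM. With an extinction coefficient of roughly 15,000 per molar per centimetre, that gives an absorbance of about 0.02 across a full centimetre. The sample stream is only tens of micrometres wide, so the loss is of the order of 0.01%. Even considerable accumulation within a bacterium would matter little over a path of about a micrometre.

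The drug might also change the cells' own fluorescence, which in this channel comes mainly from flavins. The mycobacterial cofactor F420 is poorly excited at 488 nm. However, RpoB is abundant, at roughly thousands of copies per cell, and mEmerald is bright, so the tag should supply most of the signal. As an illustration, if background made up a fifth of the total and rose by 20%, the total would move by only 4%, which is small beside the spread among cells. A clear shift would require a large change in background, and three hours at a sub-inhibitory dose, with no change in cell size, gives little reason to expect one.

The two histograms will therefore lie essentially on top of each other, with medians differing by about as much as those of the duplicate cultures. That overlap would correctly report that the amount of mature RpoB–mEmerald per cell is unchanged.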